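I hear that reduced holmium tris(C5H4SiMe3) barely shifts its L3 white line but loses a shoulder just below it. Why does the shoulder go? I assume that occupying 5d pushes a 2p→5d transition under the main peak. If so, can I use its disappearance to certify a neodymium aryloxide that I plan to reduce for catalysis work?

In that holmium complex, the second-derivative minimum 2–3 eV below the white line does vanish, and the peak barely moves because a 5d electron perturbs the core weakly. Your account of the shoulder is plausible but unconfirmed, and cannot guarantee the same behaviour in neodymium aryloxides. Measure an independently characterized Nd(II)/Nd(III) pair with your ligands, plus a 1:1 mixture, and compare identically processed second derivatives. Check UV-vis before and after scanning, then look for an upward shift in air. Keep your batch even if its peak hardly moves, and run that validation before certifying it.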